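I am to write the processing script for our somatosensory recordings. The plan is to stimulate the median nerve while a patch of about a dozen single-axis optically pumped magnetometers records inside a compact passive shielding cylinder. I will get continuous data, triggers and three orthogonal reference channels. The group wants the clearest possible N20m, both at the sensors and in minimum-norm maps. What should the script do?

Most people would regress out the references and then favour whichever processing preserves the tallest peak. That would make me reject first-order homogeneous field correction, which subtracts anything uniform across the patch, brain signal included, and roughly halves this response. Yet noise generally shrinks more, so signal-to-noise ratio (SNR) improves. Leaving it out would sacrifice around two-thirds of my best source SNR, though I shouldn't count on that much at the sensors.

So I need two branches. Both get mains notches, a 3–150 Hz band-pass, bad-channel removal and reference regression. Only one gets the correction before epoching. Channels, trials and inverse method must match.

I'll average 300 trials and score |peak mean − baseline mean| / baseline standard deviation, taking 3 ms at the peak and −0.2 to −0.1 s as baseline. For everyone, I'll list the best sensor and source scores and their locations.

If scores generally rise and the group's best sites make anatomical sense, the correction stays, half-sized peak and all. Mixed results mean I report both branches. Otherwise, it goes.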